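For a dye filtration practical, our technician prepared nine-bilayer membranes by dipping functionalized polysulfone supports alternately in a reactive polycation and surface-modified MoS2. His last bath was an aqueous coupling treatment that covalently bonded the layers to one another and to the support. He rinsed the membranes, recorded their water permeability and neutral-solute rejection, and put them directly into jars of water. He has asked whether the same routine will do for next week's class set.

His routine is suitable. The point worth considering is the direct transfer into water, because dipped MoS2 coatings sometimes come loose at that stage. That happens when a never-dried film depends on electrostatic attraction to stay in place, and it is the reason such films are given about 10 minutes at 60 °C before storage.

Here the last bath joined the layers to each other and anchored them to the support with covalent bonds. The weak attachment that the oven step addresses is therefore absent. Adding that step would risk narrowing the support's pores and restacking the MoS2, with no expected gain in adhesion.

He should make the class set in the same way, rinse out the leftover coupling reagents, and keep the membranes submerged until use. The students should mount them wet and calculate permeability as volume/(area × time × pressure) once the flow is steady. Repeating his neutral-solute measurement on one membrane before the class is enough as an ordinary quality check.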